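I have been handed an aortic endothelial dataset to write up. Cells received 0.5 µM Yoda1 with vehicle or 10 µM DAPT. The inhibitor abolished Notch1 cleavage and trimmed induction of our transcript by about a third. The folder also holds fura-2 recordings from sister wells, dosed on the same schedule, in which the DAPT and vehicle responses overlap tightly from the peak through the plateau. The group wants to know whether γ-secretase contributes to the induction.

Could DAPT simply have weakened the stimulus? That worry applies when it reduces Yoda1-evoked calcium entry, as it sometimes does by nearly a third. I would then need a calcium-sparing blocker such as GI254023X to interpret a loss this small. But our sister wells had matching doses and timing, and their calcium response was intact, so that explanation is absent. I will calculate the loss normally, as 1 − (induction with DAPT / induction with vehicle), and write that it supports a partial γ-secretase contribution, without claiming a particular substrate.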